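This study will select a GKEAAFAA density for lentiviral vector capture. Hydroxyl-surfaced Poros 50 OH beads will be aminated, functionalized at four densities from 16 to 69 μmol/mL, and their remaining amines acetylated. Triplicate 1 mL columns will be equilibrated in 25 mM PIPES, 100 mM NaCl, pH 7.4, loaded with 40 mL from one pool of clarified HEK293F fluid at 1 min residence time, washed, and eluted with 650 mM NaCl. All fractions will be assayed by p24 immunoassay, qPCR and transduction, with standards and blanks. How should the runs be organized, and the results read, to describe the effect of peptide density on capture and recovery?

I'll start with what could run out. At roughly 10^10 particles per mL, each load contains 4 × 10^11 particles. Even 16 μmol of peptide is about 10^19 molecules, so accessible surface matters more than ligand count. The outsides of 50 μm beads offer roughly 700 cm² per mL, enough for a few times 10^12 particles before counting pores. A particle diffuses roughly 20 μm in a minute, comparable to the bead radius. Capture may therefore plateau with density because of transport, and this load needn't reveal capacity.

Could the support be doing the capturing? To mislead me, it would have to retain a sizeable share of the load. A neutral, hydrophilic coating should bind little, and 100 nm particles pass easily through gaps of several micrometers between beads. Physically lodged particles also wouldn't be released by salt. Amines that escape acetylation are a more plausible background, so I'd include an aminated, acetylated column without peptide, expecting mostly flow-through.

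Then there is time. Each load takes 40 minutes, so twelve sequential runs could take 12 hours or more. With a functional half-life of roughly a day at room temperature, the feed could lose about 30% of its activity. That is enough to blur close densities, but is easily avoided by keeping aliquots cold and titering the feed for each run.

I'd run three blocks, each containing all four densities in shuffled order, and dilute eluates promptly. For each assay, I'd calculate capture as load minus flow-through and wash, divided by load, and recovery as eluate divided by load. Transduction should decide, because free p24 and residual plasmid can distort the other readings. Differences can then reasonably be credited to peptide density. I'd choose the lowest density giving the best functional recovery, since higher densities may capture well but release less.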